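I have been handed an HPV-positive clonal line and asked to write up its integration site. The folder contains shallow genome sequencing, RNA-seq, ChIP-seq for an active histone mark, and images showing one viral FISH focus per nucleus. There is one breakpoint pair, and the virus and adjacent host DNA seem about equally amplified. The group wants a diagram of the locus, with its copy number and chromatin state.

The natural first move is to draw one alternating virus-host array and put every copy in it. But would I have noticed a virus-only array as well? It would have only two host junctions, easily lost at this depth. FISH could merge it with its neighbor or miss it, and rough depth estimates could still agree. My count might be slightly high or severalfold high. Nobody knows how common this is in tumors, so I need to sort this line's copies by arrangement.

I will start with the total, which is ploidy × viral depth / baseline host depth. The flanks get the same calculation, minus unamplified alleles.

The decisive work is at the bench, on matched passages to avoid drift. I need a Southern blot with a viral probe and two digests. A noncutter checks for episomes. A single cutter turns episomes and head-to-tail repeats into genome-length pieces, while alternating repeats yield junction bands I can predict. The fraction of signal in those junction bands is f.

Next comes fiber-FISH on combed DNA, with virus in one color, flank in another, and a counterstain. I will classify around a hundred virus-positive fibers. I must keep those without flanking signal, or I will discard the very thing I am looking for.

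On alternating fibers I will count viral spots. For continuous stretches I will convert length, at about 2 kb/µm subject to our calibration, and divide by viral genome size. Breakage makes the highest counts most informative, although they might represent few cells. Fiber percentages will not give me copy percentages, nor will fibers locate a second array.

Then I can compare the alternating count with f × total and the flanking amplification.

Finally, viral ChIP/input averages all arrays, so claims about this site must rest on junction-spanning fragments and flanks. Comparing fusion transcripts with total E6/E7 RNA will test whether it explains expression. Until then, my caption will say that an alternating array is supported and virus-only arrays remain possible.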